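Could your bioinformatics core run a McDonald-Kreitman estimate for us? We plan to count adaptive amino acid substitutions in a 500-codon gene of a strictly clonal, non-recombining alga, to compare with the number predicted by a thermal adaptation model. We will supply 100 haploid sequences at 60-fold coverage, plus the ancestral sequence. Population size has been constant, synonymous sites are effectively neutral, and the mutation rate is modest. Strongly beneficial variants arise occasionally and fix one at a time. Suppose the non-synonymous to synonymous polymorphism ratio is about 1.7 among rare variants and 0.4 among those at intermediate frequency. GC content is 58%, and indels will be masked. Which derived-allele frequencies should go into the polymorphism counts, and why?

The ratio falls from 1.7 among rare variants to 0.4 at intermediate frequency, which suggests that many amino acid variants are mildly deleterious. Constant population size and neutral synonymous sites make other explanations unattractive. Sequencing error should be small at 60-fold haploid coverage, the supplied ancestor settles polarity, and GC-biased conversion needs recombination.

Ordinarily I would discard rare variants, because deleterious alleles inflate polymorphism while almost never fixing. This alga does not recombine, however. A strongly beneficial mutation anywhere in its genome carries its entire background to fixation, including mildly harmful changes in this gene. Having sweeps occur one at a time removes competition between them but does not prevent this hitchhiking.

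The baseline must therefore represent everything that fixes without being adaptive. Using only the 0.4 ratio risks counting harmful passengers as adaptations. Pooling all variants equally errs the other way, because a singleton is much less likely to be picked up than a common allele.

Which part of the spectrum best reflects the harmful changes that do get through? The rare class is a poor guide, since most of its members will be lost to selection or erased by the next sweep. Passengers on a successful background rise with it, so those still segregating should be found disproportionately near fixation. Keeping that end lets the ratio register some of the constraint that sweeps have relaxed.

The cost is that beneficial alleles also pass through high frequencies and could be mistaken for baseline variation. That would be serious if several were competing and delaying one another. With strong, separate sweeps their stay is short, whereas the gap between 1.7 and 0.4 shows a large supply of potential passengers. I therefore judge overestimation from an upper cutoff to be the greater risk, though these facts do not give its size.

I would drop variants below the customary threshold of roughly 15% and count each remaining unfixed variant once, meaning those in 15 to 99 of the 100 sequences. The adaptive count is the non-synonymous substitutions minus the synonymous substitutions times that window's ratio. My one check would be a clonal forward simulation to gauge residual bias and spread. I am reasonably confident in this choice.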